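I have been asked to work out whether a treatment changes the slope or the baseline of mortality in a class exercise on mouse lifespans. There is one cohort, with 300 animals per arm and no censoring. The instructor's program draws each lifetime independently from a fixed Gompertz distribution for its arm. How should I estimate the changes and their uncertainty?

Classifying from a single run makes me pause, since internal error bars miss anything that the run holds constant. Brain researchers find that a network layer's match to a cortical region survives new listeners but may not survive a new metric. With real mice, the slope and baseline split can likewise move between cohorts far beyond its intervals.

That requires something the model omits, such as differences in husbandry or a mixed population. Here the distributions are fixed, the model is correct and the draws are independent. Another run would differ only by sampling error, which the intervals already describe.

I will fit one Gompertz model, letting treatment affect both rate and shape, and report both changes with ordinary 95% intervals. I can read the answer from those, with no second cohort.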